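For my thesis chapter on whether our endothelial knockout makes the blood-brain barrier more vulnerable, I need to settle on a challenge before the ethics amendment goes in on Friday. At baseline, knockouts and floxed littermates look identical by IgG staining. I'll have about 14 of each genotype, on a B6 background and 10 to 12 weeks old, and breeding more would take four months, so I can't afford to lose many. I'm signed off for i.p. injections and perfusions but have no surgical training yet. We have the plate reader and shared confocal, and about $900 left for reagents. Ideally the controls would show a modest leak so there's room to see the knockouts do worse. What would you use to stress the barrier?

I'd use 2 mg/kg LPS i.p. one hour after lights-off (ZT13) on two consecutive days, and measure sodium fluorescein uptake 24 hours after the second dose. It needs no surgery, and deaths should be rare, whereas a single dose large enough to cause leak can kill B6 mice. Keep a 12-hour light/dark cycle and inject under red light, since morning dosing gives little cortical leak. Results vary between labs, so confirm leak and survival first.

1. Pilot saline, 1 and 2 mg/kg in three spare wild-type mice each, including females if you'll use them, with one lot of phenol-extracted O55:B5 LPS. Choose the lowest dose giving about 1.5 times saline uptake.
2. Allocate nine per genotype to LPS and five to saline, balancing sexes. Keep the saline groups, since IgG staining can miss a small-molecule leak. Start with two knockouts in case they are unusually sensitive.
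3. Provide warmth, wet mash and fluids, and monitor temperature, weight and clinical score.
4. Inject 100 µL of 10% fluorescein i.p., collect blood under terminal anesthesia 30 minutes later, and perfuse with PBS.
5. Read TCA-extracted, neutralized samples from one hemisphere at 485/528 nm as a brain/plasma ratio, because LPS slows clearance. Fix the other for IgG and claudin-5.

LPS and tracer should cost under $400. In Friday's amendment, include 0.5 to 3 mg/kg, dark-phase dosing, pilot animals, tracer, humane endpoints and two fallbacks: dosing at 0, 6 and 24 hours with sampling at 28, and a gentler 1 mg/kg daily for seven days.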